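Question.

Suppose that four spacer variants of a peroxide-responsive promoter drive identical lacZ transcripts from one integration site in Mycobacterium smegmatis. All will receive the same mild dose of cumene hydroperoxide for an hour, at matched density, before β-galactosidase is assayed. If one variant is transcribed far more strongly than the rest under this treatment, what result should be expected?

Model answer. Plasmid copy number is the customary worry, but these fusions are integrated at one site.

The treatment could also act on the reporter, changing the signal without changing the process. Gut organoids from microbially colonized animals, for instance, may glow brighter because they activate more dye, rather than because they export less.

To scramble a ranking, such interference must differ between samples. That can happen when different oxidants are compared, since each may depress β-galactosidase activity to its own extent. Here a single mild treatment meets the same enzyme in the same host, so losses should be similar.

Expect the strongest variant to give the highest activity. Run the ordinary assay on replicate cultures, subtract background, and rank the variants by specific activity.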